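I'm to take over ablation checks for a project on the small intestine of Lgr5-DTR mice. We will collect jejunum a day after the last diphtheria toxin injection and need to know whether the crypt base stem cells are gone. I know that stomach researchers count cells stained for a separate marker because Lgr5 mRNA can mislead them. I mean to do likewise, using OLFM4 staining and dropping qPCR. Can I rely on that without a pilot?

No, I can't. The support for this approach comes from the stomach corpus, where chief cells stained for intrinsic factor can disappear while surviving cells keep Lgr5 mRNA detectable at its usual level. Even there, labs report different outcomes. That gives me a reason to test the transcript in jejunum, but it doesn't tell me how either readout will behave. I also need to see that losing OLFM4 means losing cells.

I'll start with at least three toxin mice and three PBS mice at our intended harvest time, taking neighboring pieces for sections and RNA. On coded slides, I'll count stained cells in well-oriented crypts and calculate 1 − (positive cells per crypt ÷ control mean). On H&E, I'll look for loss of the slender cells between the Paneth cells. Then I'll put the Lgr5 qPCR next to both.

If the cells remain, I'll revisit genotype, toxin, dose and timing. If cells, stain and transcript all fall, qPCR can back up the counts. If cells and stain go while Lgr5 stays, I'll score the project by staining.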